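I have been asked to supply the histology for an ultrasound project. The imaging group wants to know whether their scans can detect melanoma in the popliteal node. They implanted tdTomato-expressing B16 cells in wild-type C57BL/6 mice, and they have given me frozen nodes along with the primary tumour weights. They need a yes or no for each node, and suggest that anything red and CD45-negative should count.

My calls will be their reference standard, so what else could be red? These mice make antibodies, and follicular dendritic cells can hold drained tdTomato in metastasis-free nodes. Being CD45-negative, they would pass the suggested rule.

I'll stain for CD21/35 and IgD, exclude signal tracing the CD21/35-bright networks inside follicles, and accept only intact, nucleated cells filled with reporter. Comparisons will be between mice with similar primary weights. This deposition is known from one mammary model, so I'll record the excluded area to learn how much it matters in melanoma.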